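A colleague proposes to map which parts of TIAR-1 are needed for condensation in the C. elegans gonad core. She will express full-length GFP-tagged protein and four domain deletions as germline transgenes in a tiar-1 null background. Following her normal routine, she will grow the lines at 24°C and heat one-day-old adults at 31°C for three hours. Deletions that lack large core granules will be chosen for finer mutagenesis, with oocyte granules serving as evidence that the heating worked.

The rearing temperature needs to change before this experiment can identify a domain. Growth at 24°C nearly abolishes large core granules even with intact TIAR-1. Expect them in fewer than one in ten normal animals, compared with around nine in ten raised at 20°C. Every construct could look defective, including the full-length one.

The oocyte check would not expose the problem. Oocytes can still form granules after warm rearing, and responsive oocytes beside an unresponsive core are also what loss of tiar-1 produces. The culture conditions would thus mimic the very phenotype she is mapping.

I recommend the following procedure.

1. Raise every line at 20°C from hatching. As a precaution, avoid 25°C and short warm spells, and do not substitute a late move to 20°C.

2. Confirm the genotypes, and check that the constructs are visible at comparable levels in the core. A silenced transgene says nothing about its missing domain.

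3. Include an endogenous TIAR-1::GFP knock-in as a reference for the full-length transgene.

4. Place one-day-old adults on sealed, seeded plates in a 31°C water bath for three hours, leaving matched controls at 20°C.

5. Stagger the lines and image each immediately. Granules disappear within about four hours at 20°C, so a queue could create false defects.

6. Classify cores blind as having large, small or no granules, and list oocytes separately.

If silencing at 20°C would force her to rebuild the lines, she should first rear knock-in siblings at both temperatures, heat about 30 stage-matched adults from each, and score them blind beside unstressed controls. Staying warm is reasonable only if both groups mostly form large granules, which is unlikely with this shock.

She should choose domains for finer mutagenesis only after the full-length construct gives a strong core response in animals reared at 20°C.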